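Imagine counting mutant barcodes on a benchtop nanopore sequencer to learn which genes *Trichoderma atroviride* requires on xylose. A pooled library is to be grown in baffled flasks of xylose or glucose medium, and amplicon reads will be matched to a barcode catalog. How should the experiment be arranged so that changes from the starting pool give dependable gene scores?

Pilot agar alongside the flasks, and judge both by xylose-versus-glucose scores. Use one spore pool, identically prepared starting samples and triplicates of each medium in each format. Collect mycelium at 48 hours and new conidia after 84 hours at 28 °C.

The reasoning starts with what a read represents. Any sequencer samples barcodes from harvested nuclei, so it inherits whatever variation arose in culture. Fitness is essentially log2(final share/starting share), and its replicate correlation is roughly 0.1 for this species' liquid mycelium, against 0.6 for plate conidia. Subtracting glucose fitness from xylose fitness leaves log2(xylose share/glucose share). Effects common to both sugars cancel, and some of agar's advantage might go with them. Therefore compare correlation, scatter and known-mutant depletion on that difference.

Why does liquid replicate worse? Nobody yet knows for sure. Hyphal fusion and growth without cell separation may make abundance vary by chance, or plates may simply widen the range of scores.

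Adopt spore-to-spore screening if agar keeps a clear lead, and retain flasks if both work comparably well.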